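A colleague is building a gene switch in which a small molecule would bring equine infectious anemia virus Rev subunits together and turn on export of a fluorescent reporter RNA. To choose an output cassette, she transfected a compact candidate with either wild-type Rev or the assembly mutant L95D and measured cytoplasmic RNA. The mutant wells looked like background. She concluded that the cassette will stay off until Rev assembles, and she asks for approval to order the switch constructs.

The order should wait, because the off state has not been established. Besides assembling poorly, L95D fails to localize to the nucleus, which silences even cassettes that need little multimerization. A switch whose subunits do reach the nucleus could leak badly with this same cassette.

She should repeat the comparison with an SV40 nuclear localization signal fused to the C-terminus of full-length L95D, ideally alongside wild type bearing the same fusion. E109K is a normally localized alternative, but its residual self-association makes it a weaker test of whether assembly is dispensable.

After confirming nuclear staining and poor self-association, she should measure total, nuclear and cytoplasmic RNA at several Rev doses, including none, with short and long Rev-dependent controls. Substantial export by the fusion would warn of a leaky switch. A loss clearly greater than the short control's would support her choice. A modest loss settles little, since the added signal only partly repairs localization.

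Longer transcripts tend to need multimerization more, so lengthening the cassette may help, but each redesign needs its own test.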